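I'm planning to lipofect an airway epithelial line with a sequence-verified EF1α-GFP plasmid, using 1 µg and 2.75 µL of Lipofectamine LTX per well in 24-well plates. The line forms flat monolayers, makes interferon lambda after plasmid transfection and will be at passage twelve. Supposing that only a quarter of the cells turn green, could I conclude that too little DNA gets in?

Most people would suspect a faulty construct, but yours is sequence-verified. My concern is that you would be reading a slope from one high setting. Output can climb and then sink as input increases, so a poor result could lie on either side. Bacteria strongly induced to make the fluorescent protein smURFP leave a larger share of it unpigmented than gently induced ones, probably because pigment production can't keep pace.

Your input is DNA, and the interferon suggests that your cells react against it. They could be full of plasmid yet dark, and you would wrongly diagnose poor uptake.

PC-3 cells take up abundant plasmid and give more positives when it is cut tenfold, probably because innate sensing eases, although the complexes may also improve. Your line needs its own check. Step down from 1 through 0.5, 0.25 and 0.1 to 0.05 µg, with constant lipid and no filler DNA. Measure GFP and IFNL1 transcripts, including a lipid-only control. If you are overdosing, the green fraction should rise as DNA falls.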